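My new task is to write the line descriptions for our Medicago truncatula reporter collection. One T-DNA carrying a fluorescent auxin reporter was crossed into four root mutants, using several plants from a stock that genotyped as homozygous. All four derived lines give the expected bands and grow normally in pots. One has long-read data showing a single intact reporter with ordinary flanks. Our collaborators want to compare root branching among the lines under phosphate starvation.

I nearly wrote "ordinary flanks" four times, but I only know it once. Those pollen donors could have carried different rearrangements next to the reporter without changing a band. Extra copies of nearby genes might be harmless in pots and still affect starved roots.

For now, three entries will read "homozygous for the insertion, flanking structure undetermined". To complete them, I will identify each donor and get long reads from each seed batch we plan to send, making one assembly per line. Because a long duplication can escape assembly, I will also divide local coverage by the genome median for several hundred kilobases in both directions. I expect about 1 normally, 1.5 with a duplication on one homologue, and 2 with it on both.

Split reads would let me design a breakpoint PCR for checking individuals. I should also starve the original stock and look for distinct classes, and recommend confirming key findings with an independent reporter insertion. I know of no estimate of this risk in Medicago.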